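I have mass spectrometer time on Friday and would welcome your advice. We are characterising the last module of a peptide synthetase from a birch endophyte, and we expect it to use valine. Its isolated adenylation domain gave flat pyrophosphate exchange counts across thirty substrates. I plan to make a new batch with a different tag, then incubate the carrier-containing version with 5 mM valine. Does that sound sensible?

Put your current batch through hydroxylamine trapping with all thirty substrates first. It reports forward adenylation, whereas exchange can overlook healthy enzymes that do not reverse.

Give each reaction 10 µM protein, 5 mM substrate, 10 mM ATP, 15 mM MgCl₂ and 150 mM hydroxylamine, buffered at pH 8, overnight at 30 °C. Treat with acidic iron(III), spin down and measure blank-corrected colour at 540 nm.

On Friday, offer the phosphopantetheinylated construct roughly two equivalents of your top candidate and ATP. At 5 mM, several residues might accumulate and obscure the one-residue peak.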